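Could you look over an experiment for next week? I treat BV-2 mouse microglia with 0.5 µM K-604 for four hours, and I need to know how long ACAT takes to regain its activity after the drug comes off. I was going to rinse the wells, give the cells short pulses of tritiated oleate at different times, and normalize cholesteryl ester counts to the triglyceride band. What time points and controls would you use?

I would change the assay first. Blocking ACAT quickly enriches the surrounding membrane in cholesterol. After rinsing, that surplus drives esterification above vehicle levels, so your pulse would exaggerate recovery. Triglyceride labeling cannot correct for this, and neither can protein or whole-cell cholesterol. You need to dissolve the membranes and supply equal, excess cholesterol to every sample. K-604 inhibition remains detectable despite the detergent and dilution.

1. Seed six-well plates in triplicate for each treatment and time. Wash drug and vehicle wells identically. Collect one set before washing and others at 15, 30, 60, 90 and 120 minutes.
2. Lyse each well in 75 µL of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors. Save some for a protein assay.
3. Vortex 10 µL lysate with 100 µL mixed micelles containing 11.1 mM phosphatidylcholine, 1.8 mM cholesterol and 9.3 mM taurocholate. Keep on ice for five minutes, alongside an enzyme-free blank.
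4. Add about 10 nmol albumin-complexed radiolabeled oleoyl-CoA and shake for exactly ten minutes at 37°C.
5. Stop and extract with 2:1 chloroform:methanol, including 50 µg cholesteryl oleate carrier. Run TLC in petroleum ether:diethyl ether:acetic acid (90:10:1) and count the cholesteryl ester band.
6. Calculate activity as (sample dpm − blank dpm) ÷ (dpm per pmol × minutes × mg protein assayed). Report it as a percentage of vehicle from the same time.

Make sure that product rises linearly with time and protein, and that unwashed cells given increasing doses yield increasingly inhibited lysates. Expect activity to approach vehicle in roughly an hour, although timing may vary between lines. If it climbs beyond vehicle, check that cholesterol is saturating and whether the amount of ACAT has changed.

Your original pulse is still worth running in parallel if you also want to see the cells use up their accumulated substrate.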